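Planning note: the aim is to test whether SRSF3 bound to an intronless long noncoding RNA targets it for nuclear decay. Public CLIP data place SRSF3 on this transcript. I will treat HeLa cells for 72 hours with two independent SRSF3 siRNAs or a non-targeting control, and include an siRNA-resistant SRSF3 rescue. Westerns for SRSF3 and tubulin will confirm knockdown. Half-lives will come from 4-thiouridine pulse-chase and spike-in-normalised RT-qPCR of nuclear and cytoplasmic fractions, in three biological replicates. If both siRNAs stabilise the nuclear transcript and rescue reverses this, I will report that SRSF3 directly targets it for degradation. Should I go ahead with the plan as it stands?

The claim requires that the transcript decays because SRSF3 is bound to it, so the test is whether anything else could produce the predicted result. Off-target silencing is well covered by two siRNAs and a resistant rescue. Depletion could alter a housekeeping reference RNA, but spike-in normalisation avoids relying on one. Any effect of 4-thiouridine should be largely shared across conditions.

Export is harder to dismiss. SRSF3 is an adaptor for the export receptor NXF1, and labelled RNA disappears from the nucleus through both export and degradation. Slower export could therefore resemble nuclear stabilisation. The planned fractions can address this, since their sum, expressed per cell, falls only through degradation once cell division is accounted for.

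The larger difficulty is that cells deprived of SRSF3 for 72 hours have lost much more than its occupancy on one RNA. SRSF3 controls the splicing, polyadenylation and export of many transcripts, including those of other SR proteins, and its loss slows proliferation. If any of these changes weakens nuclear decay, the lncRNA could be stabilised without its own bound SRSF3 playing any part. Both siRNAs would reproduce that effect, and rescue would reverse it. CLIP shows contact, but does not show that the contact has a consequence. Direct and indirect mechanisms thus predict the same outcome in every planned arm.

Separating them requires removing the binding while leaving the cell's SRSF3 intact. A version of the transcript with mutated CLIP sites can be compared with the wild type, expressed from the same construct, with and without knockdown. Direct targeting predicts a mutant that is more stable and largely insensitive to depletion.

As it stands, the plan risks reporting an indirect effect as direct, and supports only SRSF3-dependent turnover. The binding-site mutant should be added, with loss of binding confirmed by immunoprecipitation, before direct targeting is claimed.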